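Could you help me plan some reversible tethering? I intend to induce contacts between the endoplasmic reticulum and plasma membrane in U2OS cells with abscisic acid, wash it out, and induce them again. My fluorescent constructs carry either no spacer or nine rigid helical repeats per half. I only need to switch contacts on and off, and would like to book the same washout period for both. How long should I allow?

Allow hours, and time the two separately. In U2OS cells, even the spacerless tether has a recovery half-time of about an hour after washout. Nine-repeat contacts build faster, spread further and clear more slowly, leaving more behind at the end of imaging. A wait suited to the short tether risks starting your second induction on top of the first.

Measure membrane fluorescence before adding the drug, give both constructs the same treatment and washout, and film for at least five half-times of the slower one. Fit contact area to an exponential with a free plateau. Compare half-times and the share of induced area that persists, first in all cells and then in cells of similar starting brightness.

A difference that survives matching calls for separate waits, while one that vanishes calls for controlling expression. Share a washout period if both comparisons agree that there is no difference.

Nine repeats earn their slower recovery when Kv2.1 or activated STIM1 must enter the contacts. For simple switching, take the spacerless tether and confirm baseline before the second dose.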